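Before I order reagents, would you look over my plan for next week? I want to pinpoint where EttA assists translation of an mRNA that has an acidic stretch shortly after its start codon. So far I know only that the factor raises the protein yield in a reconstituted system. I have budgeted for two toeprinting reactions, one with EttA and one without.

The standard two-lane comparison looks for a stall that EttA removes, but acidic stretches may shed ribosomes and leave both lanes blank at the real site.

Budget for six core reactions. Test your mRNA and a copy with the stretch neutralised against buffer, active EttA and ATPase-deficient EttA-EQ2, using 5 µM protein initially. The mutant clamps onto ribosomes and can retain them at the stretch, despite stopping some at initiation. Dilute it if you see only the start band. Count an internal band as motif-specific only when neutralisation eliminates it under identical treatment.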